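Reading zero seconds as paralysis would be a mistake, I gather, when a spinally injured rat drops off a rotating rod. Many rats simply don't try. The score requires willingness as well as ability, and so understates recovery. What I take from this is that any test with a second requirement can hide the first.

Now for my own job.

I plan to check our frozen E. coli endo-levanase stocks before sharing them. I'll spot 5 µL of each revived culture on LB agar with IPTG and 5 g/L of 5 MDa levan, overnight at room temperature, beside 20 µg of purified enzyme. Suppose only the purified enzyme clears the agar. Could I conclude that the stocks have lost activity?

My test asks for two things as well, so a failure won't tell me which is missing. Cutting levan is the ability, and reaching transparency is the added hurdle, like willingness. The purified control only shows that a concentrated dose gets over it. I could condemn perfectly good stocks.

Unlike a reluctant rat, though, a working clone can leave positive evidence. On this medium, expressing E. coli makes a wide turbid halo, and the purified enzyme's clear centre has a turbid edge, probably from less complete digestion.

I'll add an empty-vector spot and log both clouding and clearing as candidates. Then I'll melt plugs at 100°C and run 0.5 µL by thin-layer chromatography. A stock passes if its zone yields an oligosaccharide ladder that distant and control agar don't.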